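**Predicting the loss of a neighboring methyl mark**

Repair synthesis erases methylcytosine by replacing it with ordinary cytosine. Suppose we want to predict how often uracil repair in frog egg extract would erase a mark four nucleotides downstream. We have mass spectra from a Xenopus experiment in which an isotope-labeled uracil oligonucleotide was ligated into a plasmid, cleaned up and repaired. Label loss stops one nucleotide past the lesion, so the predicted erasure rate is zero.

Spectra like these arise when a plasmid goes straight from ligation into egg extract. The sealed circle is relaxed, and on such DNA repair often stops at two nucleotides. Negative supercoiling can make longer patches the majority, so the prediction could miss substantial erasure.

Obtain new distributions before calculating. Treat half the plasmid with gyrase and ATP for about three hours at 37°C, and mock-treat half. Phenol-extract and precipitate both, verify supercoiling on an intercalator-free gel, and repair them to completion in parallel. Use the sequence that actually surrounds the mark, since lower downstream GC content can also lengthen patches.

Counting the lesion as position 1 puts the mark at position 5, so the labels must extend at least that far. For each topology, calculate:

Predicted fraction erased = summed peak heights of products replaced through position 5 or beyond ÷ summed peak heights of all repair products.

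Report both predictions with the extract concentration. The topology effect rests on limited evidence, and neither substrate is known to represent chromatin better.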